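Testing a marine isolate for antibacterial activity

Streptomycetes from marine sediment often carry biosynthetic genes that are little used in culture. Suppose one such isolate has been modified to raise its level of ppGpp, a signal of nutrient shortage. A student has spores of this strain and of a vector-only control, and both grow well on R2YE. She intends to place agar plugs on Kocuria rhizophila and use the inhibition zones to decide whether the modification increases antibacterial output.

The most important decision is how many spores to spread. A confluent lawn gives conveniently uniform plugs, but crowding can itself trigger antibiotic synthesis, probably by exhausting nutrients. The control then experiences the very condition that the modification imitates. This can conceal the effect of an ATP drain, and may do the same to other starvation mimics. The evidence is limited and findings differ among laboratories, so the procedure includes a check on density.

1. Prepare 9 cm dishes with exactly 20 mL of R2YE, since volume sets the nutrients available per spore. Leave out the phosphate supplement, so that about 1 mM remains. Raising phosphate to quiet the control can repress both strains.
2. Adjust each suspension to 10⁴ viable spores per mL and spread 100 µL. Keep to these 10³ spores even if early growth looks patchy.
3. Prepare further plates at 10⁴ and 10⁵ spores to see whether, and where, the control becomes active.
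4. Grow at 28 °C. Sample similarly covered areas at 72 hours and, because the isolate is new, a day on either side.
5. Determine dry biomass from matching cultures on cellophane, as extra growth can also enlarge a zone.
6. Choose the density and day on which growth is reproducible and control zones stay small. If none qualifies because the control is too active, reduce the inoculum or sample earlier. Confirm with independent cultures.

To interpret the zones, plot diameter against log₁₀ concentration for serial dilutions of an extract. With slope b, a diameter difference Δd corresponds to a concentration ratio near 10^(Δd/b), provided the active compounds are similar.

Equal zones can conceal substantial chemical differences. A negative conclusion therefore requires LC-MS of both mycelium and agar extracts, with all samples run on the same instrument.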